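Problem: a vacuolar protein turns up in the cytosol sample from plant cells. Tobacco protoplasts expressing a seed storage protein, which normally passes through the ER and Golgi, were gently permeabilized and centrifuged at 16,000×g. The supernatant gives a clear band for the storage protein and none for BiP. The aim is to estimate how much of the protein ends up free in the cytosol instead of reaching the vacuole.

Treat this band as an upper bound on free protein extracted. Transport vesicles remain suspended at this speed, and a clean BiP blot cannot exclude them. Respin the supernatant at 100,000×g for 30 minutes at 4°C, confirming that a plant ER–Golgi vesicle marker sediments. Test both supernatants with trypsin, with and without Triton X-100, since enclosed protein is digested only with detergent. After matching cell equivalents, report final supernatant / (final supernatant + both pellets). Check also that vacuoles stayed intact, because their spilled contents would be soluble too.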